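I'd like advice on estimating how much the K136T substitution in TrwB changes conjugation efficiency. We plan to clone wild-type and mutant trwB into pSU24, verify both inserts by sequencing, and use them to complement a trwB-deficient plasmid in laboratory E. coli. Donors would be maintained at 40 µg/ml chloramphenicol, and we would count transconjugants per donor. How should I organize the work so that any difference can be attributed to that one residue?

Your comparison requires plasmids that differ only at that codon, and your planned selection puts this at risk. At 40 µg/ml, the wild-type trwB plasmid stays stable, whereas the K136T version can pick up IS10, a 1.3 kb host element, ahead of cat. Both inserts would pass sequencing while the backbones differed. Any effect of that on transfer is unproven, but you could no longer credit the residue alone.

1. Most importantly, use 10 µg/ml chloramphenicol for both constructs, starting with the cloning plates and continuing through every donor culture. Dropping to the customary 25 µg/ml is not enough, since insertion occurs there too.
2. Check each backbone by digestion next to the original vector, looking for a fragment that has gained about 1.3 kb. Sequence upstream of cat to identify any such gain.
3. If IS10 appears, first try going back to an unaffected clone and regrowing it at 10 µg/ml.
4. Screen the actual donor cultures again on mating day by PCR across the cat promoter.

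Then divide the mutant's transconjugants per donor by the wild-type value, using only matings whose donors have unchanged backbones.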